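A haze surrounds amyloid plaque cores in certain mouse brains after paraformaldehyde fixation and formic acid treatment. One peptide smears or becomes undetectable, possibly through weak fixation, while another barely changes. A different fixative gives solid plaques.

Sturgeon sperm heads swell in Diff-Quik stain, for unknown reasons. Shorter staining leaves the tails barely visible, so the cure is another stain. In both cases, the preparation determines what can be measured.

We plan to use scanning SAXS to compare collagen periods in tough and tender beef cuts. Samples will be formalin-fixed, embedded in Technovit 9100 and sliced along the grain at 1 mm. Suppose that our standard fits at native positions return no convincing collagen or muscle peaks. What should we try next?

All these samples share one chemical history, which may suppress some features and resize others. Collagen peaks correspond to the undetectable peptide, and filament spacing to the distorted heads, though no common mechanism is known. Empty fits could be mistaken for degraded meat.

Technovit 9100 can remove even sturdy collagen's peaks, while the muscle peaks survive at about 1.4 times native q. The evidence is limited. Refitting can recover only the shifted peaks, so proceed as follows.

1. Restart the muscle fits at 0.25 and 0.43 nm⁻¹, allowing broad peaks.
2. Sum the meridional profiles, and fit collagen only if its peaks appear.
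3. Scan unprocessed and pre-embedding pieces to locate any loss.
4. Measure collagen periods in new samples given formalin alone.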